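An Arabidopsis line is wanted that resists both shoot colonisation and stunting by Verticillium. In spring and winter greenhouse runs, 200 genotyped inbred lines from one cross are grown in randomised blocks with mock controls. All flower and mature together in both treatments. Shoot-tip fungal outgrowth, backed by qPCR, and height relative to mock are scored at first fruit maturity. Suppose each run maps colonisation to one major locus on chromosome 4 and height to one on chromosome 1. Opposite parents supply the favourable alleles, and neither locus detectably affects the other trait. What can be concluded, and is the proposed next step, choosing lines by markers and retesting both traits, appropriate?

Scoring Verticillium at a defined developmental stage works when plants reach that stage after comparable exposure. In a segregating cross this often fails, because shoot colonisation can follow flowering and senescence, and a locus for developmental timing can then masquerade as resistance. Here all lines flower and mature together, with or without the fungus, so neither unequal infection time nor unequal maturity explains the mapping.

Height is likewise a fair measure of damage only when inherent stature is accounted for, which the mock comparison does. Fungal outgrowth can reflect ease of recovery in culture as well as the amount of fungus present, but qPCR provides support by an independent principle. Randomised blocks guard against greenhouse position, and recurrence of both loci in spring and winter makes a seasonal accident unlikely.

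The results therefore support largely separate genetic control of shoot colonisation and stunting in this cross under these conditions. The chromosome 1 allele behaves like a tolerance factor, preserving height without detectably reducing fungus at the shoot tip, while the chromosome 4 allele limits colonisation without detectably preserving height. This does not identify the causal genes or prove wholly independent mechanisms, and small effects on the other trait could have escaped detection. None of those limits obstructs breeding.

Because the loci lie on different chromosomes, they should assort independently. With ordinary segregation, about a quarter of the 200 inbred lines, roughly fifty, should already carry both favourable alleles, so no further cross is needed. Marker selection depends on the markers remaining linked to the causal alleles, an assumption that is strongest in the very population used for mapping. Occasional recombination, background loci or an interaction could still make a chosen line disappoint, but retesting both traits is precisely what would reveal this.

The two resistances appear separable and should be combinable. Choosing lines with the favourable chromosome 4 and chromosome 1 markers and retesting both traits is the appropriate next step.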